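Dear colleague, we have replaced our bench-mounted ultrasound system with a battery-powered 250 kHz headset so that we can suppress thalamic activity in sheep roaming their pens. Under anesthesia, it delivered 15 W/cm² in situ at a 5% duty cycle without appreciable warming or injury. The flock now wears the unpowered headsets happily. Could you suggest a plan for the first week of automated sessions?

Most people would first load the proven setting into every headset. However, anesthesia hides reactions, and most awake sheep may shake their heads or lurch at that intensity, even without heating or injury.

Before automating anything, watch each sheep through about ten seconds of sonication. Whenever it reacts, reduce the output and repeat until it remains undisturbed. Program that value for both its treatment and off-target sessions. Anticipate roughly 5 W/cm², where suppression can still be detectable. Evidence for this estimate is limited, so verify the effect against controls with your headset.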